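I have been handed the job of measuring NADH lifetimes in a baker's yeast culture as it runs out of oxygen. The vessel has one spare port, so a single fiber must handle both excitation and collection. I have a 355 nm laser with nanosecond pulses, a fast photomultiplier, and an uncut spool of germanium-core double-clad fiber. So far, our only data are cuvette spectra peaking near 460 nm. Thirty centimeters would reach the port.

My instinct is to cut it short, since the core will fluoresce over the NADH band and no filter can separate them. But that assumes the glow accumulates all along the fiber. If I launch into the inner cladding, most of it should come from the entrance. Shortening would keep that burst and throw away my delay.

At roughly 10 ns of round trip per meter, 30 cm buys only 3 ns. I will cut 2 m, a little beyond the 1.6 m that can suffice, and expect the yeast about 20 ns behind the burst.

I cannot assume every spool behaves alike, so I need to see a saline trace settle before then, without detector saturation. I must also keep fluorescent glue and sheathing away from the tip, because their light would arrive with the yeast's.

I will subtract the baseline, open the gate in the trough, and keep the whole rise and five to seven lifetimes. The gated centroid, ΣtI(t)/ΣI(t), minus the instrument centroid gives my mean lifetime. One known dye will fix that instrument value, and another will test it.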